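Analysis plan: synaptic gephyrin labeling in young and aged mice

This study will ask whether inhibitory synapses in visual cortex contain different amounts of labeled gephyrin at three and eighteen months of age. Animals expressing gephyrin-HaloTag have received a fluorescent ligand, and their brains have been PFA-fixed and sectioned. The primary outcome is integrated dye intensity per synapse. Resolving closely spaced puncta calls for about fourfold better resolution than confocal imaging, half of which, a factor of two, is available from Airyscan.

Sections will be expanded without protease or SDS, since either could detach labeled gephyrin and lower the primary outcome. Pure water will be used because intact sections in this formulation reach only about twofold, and PBS would sacrifice resolution.

Anchoring will take 1 hour in 0.033 mg/ml acryloyl-X in PBS. Infiltration will take 30 minutes, shaking on ice, in PBS with 2.7 M acrylamide, 0.2 M sodium acrylate, 0.2 mg/ml bis-acrylamide, 20 µg/ml 4-hydroxy-TEMPO, and APS and TEMED at 2 mg/ml each. Gelation for 1 hour at 37°C will be followed directly by trimming and three 1-hour water washes.

Outcomes in water are inconsistent across laboratories, and retention has not been compared directly with softened tissue. One section per age will therefore be assessed first. Processing will continue only if landmark distances roughly double, cracks and distortion are absent, and matched regions keep their summed, background-corrected fluorescence.

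Synapses will be segmented from identically acquired Airyscan stacks and corrected for local background. Ages will be compared using per-animal medians.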